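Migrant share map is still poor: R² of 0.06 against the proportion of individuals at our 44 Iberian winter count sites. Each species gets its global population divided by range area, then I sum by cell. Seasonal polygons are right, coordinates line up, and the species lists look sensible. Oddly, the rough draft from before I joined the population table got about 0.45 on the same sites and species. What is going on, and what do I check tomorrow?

The population weighting is the likeliest culprit. Global population divided by range area assumes uniform density, which can be wrong by orders of magnitude for Iberia in winter, so a few species can swamp each cell. Your draft presumably weighted species equally and avoided that error. Even for a proportion of individuals, equal weights add little bias unless migrant species are systematically more or less numerous locally than residents.

Tomorrow, first set every weight to one in the current pipeline. If you don't recover about 0.45, the join probably changed the data. Look for duplicated rows and species lost through synonyms.

If 0.45 returns, list the ten species contributing most weight across your sites, compare their predicted and counted shares, and drop each in turn. Check their entries for mixed units, pairs versus individuals, and the wrong denominator, which should be the entire winter plus resident range. Dividing a global population by an area clipped to Iberia would hugely inflate widespread species. Also check that missing populations haven't become zeros.

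If the entries are right, the weights simply don't describe local abundance. Try square root weights once, or Spanish and Portuguese winter estimates if available, and keep them only if they clearly beat the draft on withheld sites.

Otherwise, return to the draft, as 0.45 is respectable for range maps. Check for bias by comparing log counts of migrant and resident species within each site. Plot mapped against counted shares too, since these maps tend to flatten gradients. Label the map as the migrant share of species, or calibrate it to individuals with a quasibinomial regression on your 44 sites, validated by leaving out regions.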